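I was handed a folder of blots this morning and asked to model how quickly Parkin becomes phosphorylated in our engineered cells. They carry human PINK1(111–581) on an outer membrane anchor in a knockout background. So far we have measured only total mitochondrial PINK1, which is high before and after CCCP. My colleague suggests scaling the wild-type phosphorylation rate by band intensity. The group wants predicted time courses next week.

I must check the delivery route before assigning any rate. This construct keeps the helix starting at Ile111, but its anchor bypasses the TOM complex, which activation probably requires. I therefore expect little or no phosphorylation despite those bands, even with CCCP. Reports of Parkin recruitment cannot supply a rate.

Other labs' findings are mixed, so I'll check ours. I'll blot phospho-Ser65 ubiquitin and Parkin after three hours of vehicle or 10 µM CCCP, alongside wild type, kinase-inactive D384A and HSP60-targeted PINK1(111–581). Only measured phosphorylation will go into my model.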